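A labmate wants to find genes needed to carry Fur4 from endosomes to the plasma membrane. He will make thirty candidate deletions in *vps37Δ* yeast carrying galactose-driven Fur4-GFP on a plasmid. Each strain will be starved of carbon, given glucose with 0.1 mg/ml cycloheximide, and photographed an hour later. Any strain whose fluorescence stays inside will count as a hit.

The surface brightens in this assay when internalized permease travels back after refeeding. Although that journey is commonly assumed to need no translation, his cycloheximide dose prevents detectable return in the *vps37Δ* parent itself, by an unidentified mechanism. Even irrelevant deletions would therefore look like hits.

He should drop the drug and repress the promoter, using 90 minutes of galactose, 20 of glucose and 60 without carbon. After refeeding, he should follow fluorescence and uracil uptake for an hour, and call hits only where the *vps37Δ* parent recovers alongside them.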